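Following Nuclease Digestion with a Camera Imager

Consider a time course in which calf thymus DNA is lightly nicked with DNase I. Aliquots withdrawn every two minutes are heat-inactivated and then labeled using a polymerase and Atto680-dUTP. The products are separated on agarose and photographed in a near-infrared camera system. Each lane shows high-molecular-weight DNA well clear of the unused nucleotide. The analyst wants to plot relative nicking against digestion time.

Separation from the nucleotide does not establish that a band's light comes from incorporated label. Some Atto680-dUTP batches contain fluorescent contaminants that travel alongside long DNA, and a camera records them just as a scanner does. Before electrophoresis, therefore, spin each stopped reaction through a P30 gel-filtration column and load the eluate.

Evidence on how much these contaminants contribute is sparse. Assess each batch by running reactions lacking DNA or polymerase, at full dye concentration, both purified and unpurified. Omit the column only when the unpurified blanks are negligible beside the faintest time point.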